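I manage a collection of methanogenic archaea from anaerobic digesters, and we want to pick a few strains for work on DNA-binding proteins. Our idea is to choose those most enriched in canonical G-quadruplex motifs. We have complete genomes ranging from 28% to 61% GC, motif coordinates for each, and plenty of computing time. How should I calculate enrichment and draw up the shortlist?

Your shortlist will depend heavily on the distance over which you randomize. Low-GC genomes can contain extended G-rich patches that produce motifs by chance. Genome-wide shuffling dilutes them and inflates enrichment, even if you preserve longer words.

1. For each strain, make 1,000 dinucleotide-preserving shuffles of whole replicons, and another 1,000 within non-overlapping 1-kb windows rejoined in order.

2. Scan both strands identically throughout. Report raw counts, log2((observed + 0.5)/(null mean + 0.5)), and p = (1 + shuffles at or above observed)/1,001.

3. Choose strains using the windowed results. Check sensitivity at 200 bp, although windows that small may swallow genuine signal.

4. Since the best scale for archaea is uncertain, inspect the flanks. Excluding motifs, measure the density of runs of three or more guanines in 200-bp bins out to 1 kb. Values above the genome average show that whole-replicon shuffling is inadequate.

5. Confirm that any excess persists when repeated motif sequences count only once.

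Strains that pass are reasonable candidates, but the test establishes neither selection nor folding in cells.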